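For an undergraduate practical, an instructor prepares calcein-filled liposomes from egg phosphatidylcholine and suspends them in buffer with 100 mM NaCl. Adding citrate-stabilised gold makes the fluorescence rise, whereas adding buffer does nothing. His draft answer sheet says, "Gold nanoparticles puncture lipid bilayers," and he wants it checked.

**1. Rerun the assay in sucrose, with and without gold. What must stay constant?**

Keep the osmolarity, buffer, pH, liposome batch and gold-to-lipid ratio unchanged while replacing NaCl.

**2. Why was adding buffer an insufficient control?**

It cannot detect damage requiring salt and gold together. Citrate-stabilised gold can make pure phosphocholine vesicles leak in saline, yet merely bind and deform them in low salt.

**3. What should the sheet say?**

Egg lipid needs its own test. Write "salt-dependent leakage" if only saline supports release, or "added salt is not required" if both media do.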